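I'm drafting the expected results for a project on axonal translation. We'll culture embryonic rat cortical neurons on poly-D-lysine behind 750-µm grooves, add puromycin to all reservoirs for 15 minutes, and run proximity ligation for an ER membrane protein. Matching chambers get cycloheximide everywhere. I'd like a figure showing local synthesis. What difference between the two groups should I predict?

You can reasonably predict fewer puncta with cycloheximide, but consider what that would mean. You're treating possession of a molecule as evidence of manufacture, while its holder is in contact with a much larger supplier. Molecules get passed along, and they carry no record of who made them. Immunologists meet this when natural killer cells collect CD3 from T cells they touch, and then stain for a marker that isn't their own.

For you, the supplier is the cell body. Cycloheximide shuts it down along with the axon, so you could get a handsome difference from imported signal and overstate local synthesis.

A short pulse and long grooves won't exclude this. Puromycin applied just to cell bodies can give axonal puncta under exactly that timing and geometry. Fast transport could explain it, or puromycin itself may spread, and the amount may vary between targets.

Build your figure on puromycin in the axonal reservoirs only, kept less full, with immediate fixation. Local synthesis should give puncta above inhibitor-pretreated axons, with virtually none in cell bodies. Beside it, show sister chambers given an identical somatic pulse, volumes reversed. Your case is strongest if direct axonal labelling also exceeds that crossover.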